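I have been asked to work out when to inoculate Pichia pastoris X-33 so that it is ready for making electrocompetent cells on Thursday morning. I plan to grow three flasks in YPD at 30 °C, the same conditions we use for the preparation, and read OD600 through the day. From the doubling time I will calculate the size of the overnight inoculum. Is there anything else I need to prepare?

Timing X-33 makes me think of histidine. Although the strain is labeled His+, it grows more slowly in synthetic complete medium when histidine is left out. An altered His4 enzyme may be responsible, but that is unproven. If I were measuring its growth in a defined medium, I would include histidine and run unsupplemented flasks alongside to see what difference it made.

These flasks contain YPD, though. Yeast extract and peptone already supply histidine, so whatever causes the slowdown, there is no omission to correct.

Do I need the ancestor, Y-11430? I would if the number were going to stand for the lineage's wild type, because X-33 carries dozens of inherited mutations. All I have to predict is when this stock will reach harvest density in this broth, and the planned flasks measure that directly.

I will fit ln(OD) against time over the exponential stretch, divide ln(2) by the slope to get the doubling time, and work backward from Thursday morning. I am going ahead with ordinary YPD.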